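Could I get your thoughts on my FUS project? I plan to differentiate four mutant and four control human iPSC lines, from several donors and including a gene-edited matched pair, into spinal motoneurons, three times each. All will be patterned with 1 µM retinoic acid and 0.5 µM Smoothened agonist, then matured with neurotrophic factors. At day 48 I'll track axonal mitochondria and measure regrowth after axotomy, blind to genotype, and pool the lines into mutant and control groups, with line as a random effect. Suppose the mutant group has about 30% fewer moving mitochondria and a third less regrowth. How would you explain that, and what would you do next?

My first question is whether the two groups would contain the same kinds of cell. Lines do differ in differentiation efficiency, and axons from interneurons could behave differently from motor axons. But how large would the imbalance need to be? As a rough illustration, if other neurons had half the mitochondrial motility and controls were 80% motoneurons, the mutant cultures would have to fall to about 25% motoneurons to give a 30% deficit. That would be a conspicuous failure, and it would have to follow genotype across lines and repeated differentiations. Retinoic acid and Smoothened agonist pattern cells robustly, and FUS mutations generally leave motoneuron specification intact. Progenitors and glia also contribute no axons to these measurements. I therefore doubt that cell mixture explains the result.

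I also wonder about donor background, since four lines per group is modest. However, several donors and a random effect for line make it harder for one unusual line to carry the conclusion, and the edited pair tests this directly. I would expect that pair to show a difference in the same direction and of broadly similar size.

So I would read the result as a real axonal defect caused by mutant FUS. The likeliest explanation is that FUS, particularly with mutations affecting its nuclear localisation signal, accumulates in the cytoplasm and disturbs RNA handling and local translation, compromising transport and growth. Poor mitochondrial delivery could limit regrowth, although both could be parallel consequences. Next, I would inspect the edited pair separately, record ISL1 and ChAT fractions as routine characterisation, and measure FUS mislocalisation. I would track lysosomes and measure mitochondrial membrane potential to distinguish a general transport defect from a mitochondrial one. Then I would attempt rescue by lowering mutant FUS and, separately, by boosting transport, for example with HDAC6 inhibition. If restoring movement also restores regrowth, that would support a causal link between them.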